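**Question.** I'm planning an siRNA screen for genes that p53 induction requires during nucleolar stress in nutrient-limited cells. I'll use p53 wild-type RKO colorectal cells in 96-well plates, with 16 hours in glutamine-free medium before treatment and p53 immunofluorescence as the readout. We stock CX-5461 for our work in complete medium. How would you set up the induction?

**Best answer.** You are moving a stimulus out of the conditions where you know its strength. Thresholds vary, and a system that needs a harder push can sit at background under the familiar one. Bacterial geneticists meet this when standard agar yields no mutants using a substitute route for ammonium assimilation, although plates with several times more ammonium do.

Your complete-medium dose would be the standard agar. If control wells barely induce p53, no knockdown can reduce the signal, and you could lose the screen or decide that the pathway is shut off.

Specifically, 1 µM CX-5461 may not even reduce pre-rRNA once glutamine is gone, and p53 stays low although its activators uL5 and uL18 are still synthesised. The reason is unknown. Roughly 10 µM can restore both responses, though that figure rests on limited evidence.

First run vehicle, 1, 3 and 10 µM for eight hours in your glutamine-free medium. Pick the lowest dose that lowers pre-rRNA by RT-qPCR and raises p53. Since the drug also targets topoisomerase II, check γH2AX and confirm that uL5/uL18 knockdown removes the p53 signal at that dose.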